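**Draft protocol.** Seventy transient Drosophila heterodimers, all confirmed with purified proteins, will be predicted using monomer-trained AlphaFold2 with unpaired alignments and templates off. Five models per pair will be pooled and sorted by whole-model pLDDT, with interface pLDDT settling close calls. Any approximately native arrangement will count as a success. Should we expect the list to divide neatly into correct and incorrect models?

**Comments.** Both sorting keys are the software's estimates of its own reliability, and the first averages over much that isn't in question. A score dominated by the easy part of a task stays high when the hard part fails. Even a more focused estimate may confuse partial success with failure.

Folding the chains is the easy part here, so expect many misdocked models near the top. Interface pLDDT will help considerably, but only slightly more than pTM, and may leave medium-accuracy poses mixed with wrong ones. It approaches interface energy only for high-accuracy poses. Energy can give the cleaner split, probably because wrong models tend to have scant contact, although findings vary among labs. I would revise as follows.

1. Relax every model with Rosetta FastRelax, constraining backbone and side chains to their starting coordinates, with ramping off. Include input side chains, -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips.
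2. Sort by REF15 cross-interface energy from InterfaceAnalyzer, most negative first.
3. On similar solved complexes, check that energy beats confidence, and still beats interface area once contactless models are removed.
4. Accept about −16 or lower, adjusted on those complexes, without rejecting a model for middling confidence alone.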